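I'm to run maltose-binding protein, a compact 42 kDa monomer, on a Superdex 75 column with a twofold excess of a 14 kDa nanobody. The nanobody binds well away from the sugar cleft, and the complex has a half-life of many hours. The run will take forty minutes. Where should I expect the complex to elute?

The obvious fear is dissociation on the column, but the complex will far outlast the run.

I am, though, treating a binder as mere added mass because its site looks harmless. That can fail when the target assembles with itself, since any subunits shed may outweigh the binder gained. A nanobody against the UBA domain of p62 can break up oligomers built by the distant PB1 domain, making p62 elute later, near an assembly-defective mutant.

Such a reversal needs an assembly to lose, and my target is a monomer. Simple addition holds, giving about 56 kDa. I'll run each protein alone and then the mixture, expect the complex somewhat ahead of free maltose-binding protein, and collect that earlier peak.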